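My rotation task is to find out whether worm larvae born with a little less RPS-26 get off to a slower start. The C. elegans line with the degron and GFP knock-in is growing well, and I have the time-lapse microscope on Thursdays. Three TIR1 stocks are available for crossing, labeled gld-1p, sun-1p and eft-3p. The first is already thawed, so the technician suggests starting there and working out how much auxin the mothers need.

I should thaw *sun-1p*, because driver choice comes before dose. The convenient *gld-1p* stock can leave hatchlings unchanged even at 1 mM, and *eft-3p* also targets the mother's soma. With *sun-1p* acting in germline and early embryo, I will give L4 mothers 250 µM IAA for 24 hours at 25°C. The evidence is narrow, so I will confirm that hatchling fluorescence per area falls about 10-15% below untreated same-strain controls. That should be enough to slow growth, provided I measure around hours 2.5-6, before levels recover during L1.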